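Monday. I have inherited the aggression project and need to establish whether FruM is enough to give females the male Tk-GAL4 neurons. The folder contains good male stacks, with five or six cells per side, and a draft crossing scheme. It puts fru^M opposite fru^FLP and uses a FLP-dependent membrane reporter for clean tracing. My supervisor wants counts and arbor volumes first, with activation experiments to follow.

Writing out the genotype, I see that my labeling tool is also my second fru allele. Since fru^FLP is hypomorphic, I can't treat it as wild type or null. Does that matter if fru^M supplies one productive copy regardless? It could: that copy gives complete specification over fru^4-40 but incomplete specification over wild type. With the mechanism unresolved, I can't predict the draft genotype, and a low count would settle nothing.

So I'll switch to Otd-nls:FLPo and breed fru^4-40 into the reporter stock, checking first which insertions need recombining. My decisive females will be fru^M/fru^4-40. I'll recognize the cells by their arbors and anti-FruM signal.

I also need +/+, +/fru^4-40 and fru^M/fru^4-40 males, plain females, and fru^F/fru^4-40 males for necessity. Any fru^M/+ females get their own column, and a pilot will tell me how far short they fall.

I'll log dim cells, run ANOVA and Tukey on the counts, and register tracings to a standard brain for volumes. Even with matching anatomy, I should expect far less lunging from activated females.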